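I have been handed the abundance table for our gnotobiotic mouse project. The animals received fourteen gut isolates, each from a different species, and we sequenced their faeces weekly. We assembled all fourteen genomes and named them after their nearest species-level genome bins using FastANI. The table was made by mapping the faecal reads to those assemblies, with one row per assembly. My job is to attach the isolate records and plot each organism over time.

Could an isolate end up with the wrong row? That can happen with MetaPhlAn, whose markers may report a whole bin's isolates under a different label from their nearest genome match. With such profiles, I would first run simulated reads from every bin through the profiler and adopt any consistent alternative label.

Our abundances, however, come from mapping to our own assemblies. Each row already belongs to a known isolate, whatever we named it, so there is nothing to reconcile. I will join on the assembly identifier and draw the plots.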